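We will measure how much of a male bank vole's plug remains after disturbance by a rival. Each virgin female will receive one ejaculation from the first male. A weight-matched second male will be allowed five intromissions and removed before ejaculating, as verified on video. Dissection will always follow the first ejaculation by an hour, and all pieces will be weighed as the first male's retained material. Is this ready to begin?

Review: Unequal time for natural plug loss might trouble a reader, but the fixed dissection interval removes that difficulty.

Crediting material to one individual after two have visited calls for some thought, since consecutive deposits can blend and their fragments need not sort by origin. After two ejaculations in bank voles, the cervical piece can include both males' protein, exaggerating the amount retained from the first.

That requires a second deposit, and your rival is withdrawn before he makes one. He can dislodge or break the plug, but every remaining piece is still the first male's. I am happy for this to proceed as written. Weigh all the pieces from each tract and report their sum as his retained mass.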